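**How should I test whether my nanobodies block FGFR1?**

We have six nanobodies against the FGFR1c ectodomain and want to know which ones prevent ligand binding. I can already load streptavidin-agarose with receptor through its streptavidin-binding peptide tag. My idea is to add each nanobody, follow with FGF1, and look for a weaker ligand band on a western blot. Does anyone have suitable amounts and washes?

**Best answer:** Change the ligand to FGF2 before anything else. Streptavidin-agarose can retain plenty of FGF1 by itself, so even a perfect blocker could leave a strong band and be discarded. FGF2 is the more basic protein, but that does not predict background on this resin.

After preincubating with nanobody, add 5 µg FGF2 per tube for one hour at 4°C. Include receptor beads without nanobody, and an equal volume of unloaded beads with FGF2. Rinse everything with lysis buffer containing 0.3% Nonidet P-40 and then PBS. Boil in Laemmli buffer and blot for FGF2 and receptor.

The unloaded beads must carry much less FGF2 than the uninhibited receptor beads. Verify this first, because the conditions have limited backing and yours is a different application. Then calculate (FGF2 on receptor beads − FGF2 on unloaded beads) / captured receptor, and compare each nanobody with the uninhibited sample. Try lower ligand doses too, since excess FGF2 could outcompete a modest blocker.

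If you specifically need to block FGF1, screen supports and resin-blocking treatments with FGF1 alone beforehand.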